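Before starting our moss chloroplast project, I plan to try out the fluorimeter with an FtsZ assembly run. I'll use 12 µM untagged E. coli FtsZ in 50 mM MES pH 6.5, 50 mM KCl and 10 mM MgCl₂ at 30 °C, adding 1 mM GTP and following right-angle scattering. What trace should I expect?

A standard family recipe raises the question of whether it suits the member in the cuvette, since an insoluble protein scatters light without making filaments. That matters for recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, which aggregate at neutral pH or higher salt and are assayed instead in sodium-free glycine at pH 10.

For that trouble to arise, though, the recipe has to be carried over to a protein that doesn't tolerate it. Yours is the E. coli protein, for which these conditions are well established. Run it as written. Expect a steady baseline, a rapid rise on adding GTP, a plateau, and then a decline as the GTP runs out.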